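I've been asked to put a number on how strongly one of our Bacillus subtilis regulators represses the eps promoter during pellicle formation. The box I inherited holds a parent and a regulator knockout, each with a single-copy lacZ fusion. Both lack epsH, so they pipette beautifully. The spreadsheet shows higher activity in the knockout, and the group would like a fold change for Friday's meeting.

That number must come from strains that still make polysaccharide. Sharing the epsH deletion cancels its influence only if it doesn't interact with the knockout. Such a deletion can make almost no repression look like twofold, though evidence is narrow and Bacillus may differ. I'll put the reporter into eps-intact parent and knockout strains, grow standing pellicles, disperse each whole culture thoroughly, and report knockout divided by parent with a confidence interval. The inherited pair will run alongside as a separate interaction test, showing whether the ratio changes with background.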